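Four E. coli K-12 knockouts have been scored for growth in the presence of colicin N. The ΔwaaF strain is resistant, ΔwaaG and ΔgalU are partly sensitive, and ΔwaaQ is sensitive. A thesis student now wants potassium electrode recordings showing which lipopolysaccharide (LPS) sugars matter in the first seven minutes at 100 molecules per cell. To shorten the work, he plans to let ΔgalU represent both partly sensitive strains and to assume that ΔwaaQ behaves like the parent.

**Question 1. Can one partly sensitive strain stand in for the other?**

It cannot. WaaG transfers the first glucose, so its loss blocks attachment. GalU merely supplies the precursor, and its loss can be leaky. Expect no efflux from ΔwaaG but almost full efflux from ΔgalU. Leftover receptor is the likely reason, although he would need to analyse the LPS to confirm it.

**Question 2. Is it safe to skip ΔwaaQ?**

No, because growth misleads in the other direction too. This branch heptose mutant looks sensitive in culture, yet its efflux is reduced. Skipping it would hide that contribution.

**Question 3. What should he do instead?**

He should pilot all four knockouts and the parent on the electrode, giving five billion cells 0.83 pmol of colicin and running untreated partners. After zeroing at addition and subtracting drift, he should express each initial slope as a fraction of the parent's over at least three independent runs. His negative controls should be ΔwaaF and, for these short recordings, ΔwaaG, provided each matches its untreated partner.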